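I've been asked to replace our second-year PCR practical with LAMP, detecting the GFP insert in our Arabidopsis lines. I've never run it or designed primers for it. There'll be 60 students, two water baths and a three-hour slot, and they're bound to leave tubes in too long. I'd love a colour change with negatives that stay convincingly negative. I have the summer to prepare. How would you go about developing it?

I'd use a commercial pink-to-yellow colorimetric LAMP mix containing dUTP and UDG, with published GFP primers. Check them against your construct, since EGFP and mGFP5 differ substantially. If none match, use NEB's LAMP design tool or PrimerExplorer. Order three sets, including loop primers.

Start at 65°C with 1.6 µM FIP/BIP, 0.2 µM F3/B3 and 0.4 µM loops. Screen against GFP plants, wild type and at least eight blanks, photographing every ten minutes for 90 minutes. Aim for positives by 30 minutes and negatives still pink at 60 or beyond, then confirm with 30 blanks.

If no set stays clean and you've excluded contamination, shorter FIP and BIP may interact less. For your best set, trim both 5′ segments (F1c and B1c) from their 5′ ends to about 17, 15, 14 and 12 nt. Screen all four pairs, since the best length varies.

The colour depends on pH, so extraction buffers can interfere. Try grinding a small leaf disc in 100 µl water, heating at 95°C for five minutes, diluting tenfold and adding 1 µl per 20 µl reaction. If extracts upset the colour, use a conventionally buffered mix with 120 µM hydroxynaphthol blue, though its change is subtler.

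Give each pair four prealiquoted tubes on ice: unknown, known positive, wild type and water. Allow an hour for preparation, then have a demonstrator time one rack per bath, which prevents overrunning. A mineral oil overlay limits evaporation.

Never open finished tubes, as carryover can spoil later classes. Rehearse with a few novices in late summer, using the actual baths.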